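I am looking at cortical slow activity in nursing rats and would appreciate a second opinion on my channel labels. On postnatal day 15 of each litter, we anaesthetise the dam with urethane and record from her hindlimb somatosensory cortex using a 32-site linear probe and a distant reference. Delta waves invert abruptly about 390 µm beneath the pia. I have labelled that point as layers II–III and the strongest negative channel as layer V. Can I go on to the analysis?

Day 15 is the litter's age, but the probe is in the mother. In pups that old, immature middle-layer currents leave a gradual reversal around 750–900 µm, in layers IV–V, and the greatest negativity in layer VI, so adult landmarks would mislead you. A dam has mature cortex, and her abrupt inversion near 400 µm fits the adult pattern. Keep your labels. Align each recording to the pia, confirm opposite signs across the 0.5–3 Hz power trough, make your routine check of the track, and carry on.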